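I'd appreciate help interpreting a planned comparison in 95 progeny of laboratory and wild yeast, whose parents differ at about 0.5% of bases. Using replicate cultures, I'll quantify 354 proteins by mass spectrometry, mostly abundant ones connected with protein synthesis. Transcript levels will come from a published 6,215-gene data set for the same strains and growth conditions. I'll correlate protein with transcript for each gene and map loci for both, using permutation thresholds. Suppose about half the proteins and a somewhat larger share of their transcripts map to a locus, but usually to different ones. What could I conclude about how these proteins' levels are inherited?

One thing I would consider is whether these abundant, largely housekeeping proteins have transcripts that barely vary, leaving nothing for the proteins to follow. Your supposed result answers that. More than half of the transcripts map to a locus, which with 95 progeny requires a substantial, reproducible genetic signal. Their fold changes may be modest, but a lack of transcript variation cannot be the general explanation.

Mapping power matters more. A locus must explain roughly 15–20% of the variance to be detected reliably, so a shared locus can pass the threshold for the transcript and narrowly miss for the protein, or the reverse. Using separate cultures adds to that scatter. This will exaggerate the disagreement, especially among marginal hits, although it is a poor explanation where a strong locus for one trait shows no effect on the other. You can distinguish these cases by estimating each transcript locus's effect directly on its protein, and vice versa, without the genome-wide threshold.

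Sequence differences could also mimic abundance changes by altering peptide masses or probe hybridisation. At 0.5% divergence, only a few percent of peptides should be affected, probably fewer in these conserved proteins. The resulting false linkages would lie at the encoding gene and could not explain widespread disagreement at distant loci.

You could conclude that these proteins' levels are substantially heritable, and that their strongest detectable loci usually differ from those of their transcripts, making transcript maps a poor substitute for protein maps here. Where the direct comparison confirms a protein effect without a corresponding transcript effect, the likeliest explanation is genetic variation acting through translation or turnover, including degradation of unassembled ribosomal subunits. I would not treat every unmatched locus as post-transcriptional, or extend the proportion to the whole proteome, because these proteins are a selected and strongly co-regulated group.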